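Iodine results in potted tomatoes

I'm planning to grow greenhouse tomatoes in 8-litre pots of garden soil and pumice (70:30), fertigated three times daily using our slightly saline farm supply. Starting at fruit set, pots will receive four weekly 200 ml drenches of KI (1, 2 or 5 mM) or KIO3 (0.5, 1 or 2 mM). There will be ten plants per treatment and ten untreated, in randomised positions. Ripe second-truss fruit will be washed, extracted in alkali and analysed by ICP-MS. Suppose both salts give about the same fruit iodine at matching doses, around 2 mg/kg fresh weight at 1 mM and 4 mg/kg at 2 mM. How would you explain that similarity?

Both salts carry one iodine atom per formula unit, so four drenches supply about 100 mg per pot at 1 mM and 200 mg at 2 mM.

The saline water and soil also contribute iodine, which could make the treatments look alike if it dominated. However, a rough allowance of 100 litres at 10 to 100 µg/L adds only 1 to 10 mg, and native soil iodine is mostly bound. Fruit iodine also doubles with dose, implying a background near zero, which the untreated plants will check.

In the pot, some added iodine drains away, binds to organic matter or volatilises. Meanwhile, microbes, organic matter and roots reduce iodate to iodide. Much of the absorbed iodine follows transpiration into leaves, leaving a small share for fruit: each kilogram contains about 2% of the dose. Washing removes splashes, alkali limits volatile losses, and ICP-MS counts extracted iodine regardless of its original form.

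The likeliest explanation is therefore that equal iodine doses feed much the same pool, with iodate reduced before or during uptake and transported mainly as iodide. Over several weeks, that conversion need not limit accumulation. The salts are comparably effective under these conditions, although total fruit iodine cannot show where reduction occurred.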